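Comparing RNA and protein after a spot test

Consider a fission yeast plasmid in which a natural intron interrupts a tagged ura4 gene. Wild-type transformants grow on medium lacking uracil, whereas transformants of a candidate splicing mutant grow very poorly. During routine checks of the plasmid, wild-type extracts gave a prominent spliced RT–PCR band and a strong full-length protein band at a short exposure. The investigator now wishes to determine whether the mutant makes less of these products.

Use the same plasmid for the molecular comparison. A reporter chosen on plates causes trouble when wild type makes enough product to grow but too little to detect, leaving no room to see a decrease. Here, wild type already gives clear RNA and protein signals, so there is no reason to build additional reporters.

Grow independent transformants of both strains with uracil, maintaining selection for the plasmid's separate marker, and harvest at matched densities. Perform RT–PCR with primers flanking the intron, stopping before amplification plateaus. Include reactions without reverse transcriptase, since plasmid DNA gives the same band as unspliced RNA. Compare the spliced and unspliced signals between strains.

For the immunoblot, load equal amounts of protein, use an unsaturated exposure and normalize the full-length band to a loading control.

A shift toward unspliced RNA, accompanied by less full-length protein, supports a splicing defect. If both RNA forms fall together, examine expression or plasmid abundance. If the products are unchanged, investigate other causes of poor growth.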